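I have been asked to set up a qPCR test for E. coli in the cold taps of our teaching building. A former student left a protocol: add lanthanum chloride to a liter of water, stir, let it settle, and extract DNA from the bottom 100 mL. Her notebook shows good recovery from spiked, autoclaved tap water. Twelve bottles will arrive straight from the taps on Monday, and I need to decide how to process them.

Her validation used autoclaved water, and my bottles will be fresh. That matters, because lanthanum alone can fail to concentrate bacteria at all in untreated tap water. Too little alkalinity is the likely cause, although this is unproven. Adjusting the pH between 7 and 9 will not rescue it, but bicarbonate usually helps greatly.

I will dissolve 1.68 g of sodium bicarbonate in each liter (20 mM) first, then add 2 mL of 100 mM LaCl₃ (0.2 mM). After mixing for 20 minutes and settling for 60, I will remove the upper 900 mL, save some, and homogenize the remainder before sampling.

The evidence covers few water supplies, so before Monday I will spike our fresh water and run replicates with 0, 10 and 20 mM added bicarbonate. Capture is the target's copy number in the floc phase divided by the total in both phases, each calculated as concentration times volume. I want over 60%. About 10% would mean that I had merely kept a tenth of the water, however convincing the flocs looked.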